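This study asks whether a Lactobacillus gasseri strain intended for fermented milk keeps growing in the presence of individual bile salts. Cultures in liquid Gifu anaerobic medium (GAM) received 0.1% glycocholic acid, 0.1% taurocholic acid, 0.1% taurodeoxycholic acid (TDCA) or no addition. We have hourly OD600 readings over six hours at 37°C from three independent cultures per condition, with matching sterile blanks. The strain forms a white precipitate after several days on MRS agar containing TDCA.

A hasty decision to exclude the TDCA curves would throw away usable data. The sampling problem in this kind of assay concerns glycodeoxycholic acid (GDCA). On limited evidence, GAM containing 0.1% GDCA can slowly solidify, so that compound is run at 0.05% and checked for flow over the six hours.

None of these cultures contains GDCA. TDCA has the same deoxycholate core, but it can be followed at 0.1%, as can both cholate conjugates. Precipitate after days on agar suggests bile salt hydrolase activity and does not show that a short broth assay has failed.

The analysis will therefore proceed normally, with all conditions retained.

1. Subtract the matching blank from each reading.
2. For every replicate and hour, compute 100 × treated OD600 / bile-free OD600.
3. Plot the mean and standard deviation against time for each salt, alongside the growth curves.

Values near 100% will indicate growth similar to the control. Lower values will be reported as reduced relative turbidity, since demonstrating cell death would require colony counts.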